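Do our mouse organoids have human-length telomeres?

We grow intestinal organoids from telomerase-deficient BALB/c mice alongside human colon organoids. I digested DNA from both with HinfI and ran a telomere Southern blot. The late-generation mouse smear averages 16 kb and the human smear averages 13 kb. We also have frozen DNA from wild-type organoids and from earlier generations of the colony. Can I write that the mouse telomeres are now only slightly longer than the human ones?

Best answer: They could well be shorter. HinfI releases each telomere together with the adjacent DNA back to the nearest cutting site. That adds a few kilobases in humans, but roughly 10 kb or more in mice, whose subtelomeres have few sites. Most of your 16 kb may be nontelomeric, so the number itself needs correcting.

The 10 kb figure comes from C57BL/6-derived material and may differ in BALB/c. Your frozen DNA lets you measure your own offset.

1. Choose wild-type, early-generation and late-generation samples covering a wide range of lengths.

2. Digest with HinfI, quantify fluorometrically after digestion, and load equal amounts on one pulsed-field gel. Also run the short samples on a constant-field 0.7% gel, since pulsed-field analysis can miss fragments below about 5 kb.

3. Hybridize the denatured DNA with a telomeric probe. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate each lane's total signal, I = ΣODᵢ, and mean length, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

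4. Fit M = S + kI across the mouse lanes of each gel. Signal scales with repeat content, so S, the length remaining at zero signal, estimates the average subtelomeric segment. Check that the plots are straight and the intercepts agree. Uneven loading or interstitial repeats can distort them.

5. Report M − S with its uncertainty and the raw mean. Compare it with a human repeat length obtained by sequencing or by subtracting a separate human offset.

6. Check the ratio by quantitative FISH, with both species' metaphases on one slide, distinguished by centromere position.

If M lies close to S, the uncertainty will rival the answer. In that case, ligate an overhang-complementary adapter to undigested DNA and measure the tracts by nanopore sequencing. Sort reads from longest to shortest, stop when read length falls below the running median tract length, and report that median and the fraction below 3 kb.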